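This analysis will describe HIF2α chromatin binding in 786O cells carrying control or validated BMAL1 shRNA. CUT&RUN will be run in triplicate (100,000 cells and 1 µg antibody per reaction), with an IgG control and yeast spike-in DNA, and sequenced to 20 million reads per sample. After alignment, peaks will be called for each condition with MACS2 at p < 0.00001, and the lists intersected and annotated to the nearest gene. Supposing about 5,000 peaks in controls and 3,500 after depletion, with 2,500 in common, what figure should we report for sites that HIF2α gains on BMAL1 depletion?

Subtraction gives 1,000 peaks called only after depletion, alongside 2,500 shared and 2,500 called only in controls. Whether those 1,000 represent gained binding depends on how occupancy becomes a list entry.

Bound HIF2α must be reached by antibody, and the adjacent DNA cut, released, purified, amplified and sequenced. Each step samples only part of the material, so a weak site yields a small, variable number of reads. MACS2 then turns that count into a yes or no. An unchanged site can narrowly fail in controls and narrowly pass after depletion, and the intersection discards the evidence that the signals were nearly equal. Even replicate peak lists commonly disagree by roughly a fifth to a half. The apparent gains are 29% of the depleted list, so this effect could account for most of them.

The spike-in information is also left behind, because the described peak calling judges enrichment against background without comparing calibrated signal between conditions. If binding falls overall, sequencing to the same depth can give the remaining sites more reads, pushing some over the threshold without any increase in occupancy.

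No figure for gained sites can therefore be reported from this overlap. The 1,000 can be described only as peaks called solely in depleted cells, and true gains are probably considerably fewer. Fragments should be counted in each replicate across the union of about 6,000 regions, scaled to the yeast spike-in, and tested with DESeq2 or DiffBind. The reportable figure is the number showing a significant increase at a stated FDR and fold change.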